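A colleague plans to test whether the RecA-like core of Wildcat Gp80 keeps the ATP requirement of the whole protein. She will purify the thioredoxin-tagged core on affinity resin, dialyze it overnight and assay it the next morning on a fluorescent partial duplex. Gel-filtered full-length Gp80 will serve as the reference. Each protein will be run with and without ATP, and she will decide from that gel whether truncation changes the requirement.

The controls are sensible, but the next morning's gel cannot be the last word if the core unwinds without ATP. Prepared this way, the core can unwind with none added, roughly as fast as full-length Gp80 does with ATP, and adding ATP can even slow it. After further dialysis, it requires ATP. The plan could thus produce a convincing but false claim that truncation removes the requirement.

Nucleotide carried through purification is the probable cause, whether as ATP that fuels the motor or as ADP or short nucleic acid that holds it in a state that melts DNA passively. The response is the same in either case, and I recommend these steps.

1. Record A260/A280 after the overnight dialysis, expecting about 1, and run the planned assay. If the core already works only with ATP, the purification is sufficient.

2. Inspect any product formed without ATP. Shortened DNA points to a nuclease, which could be a contaminant or the protein's own activity.

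3. If the released strands are intact, dialyze the core again in the cold against fresh buffer.

4. Follow the ratio toward about 0.6, since no duration has been established. It is a rough indicator that neither identifies the material nor proves that all of it has gone.

5. Confirm by 12% SDS-PAGE that the core is still present, so that lost protein is not mistaken for lost activity.

6. Repeat the assay at the original protein concentration, with and without 4 mM ATP. Inactivity in both reactions would suggest damaged protein.

The reference also needs care. Gel-filtered full-length Gp80 requires ATP, but a difference from the core could reflect the tag or the purification, so she should not attribute it to truncation.

If dependence appears at step 6, she should continue with the redialyzed core and write that unwinding required ATP after extended dialysis.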